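A virologist might reasonably assume that a polymerase mutant which assembles properly but cannot bind RNA caps has just one defect. Influenza's PB2 F363A, however, also loses its association with host RNA polymerase II. That probably contributes to its faster nuclear movement, for which cap binding is wrongly blamed. Wherever functions share a structure, one edit can hit several.

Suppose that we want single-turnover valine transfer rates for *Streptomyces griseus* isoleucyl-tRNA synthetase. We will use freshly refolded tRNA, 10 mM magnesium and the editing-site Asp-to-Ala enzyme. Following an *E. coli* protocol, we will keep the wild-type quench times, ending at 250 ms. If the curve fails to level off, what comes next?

This design also relies on an untested claim of selectivity.

| Role | Polymerase | Synthetase |
|---|---|---|
| Intended loss | Cap binding | Editing |
| False reassurance | Normal assembly | Distant active sites |
| Additional loss | Host contact | Transfer speed |
| Mistaken verdict | Caps control mobility | Transfer rejects valine |

The virologist can switch to a cleaner mutant, whereas here you keep the mutant and allow for its pace. The substitution leaves *E. coli* transfer intact but, for unknown reasons, slows *S. griseus* transfer to around 3 s⁻¹. Repeat with five roughly doubling times from 60 to 900 ms, and confirm the plateau at 2.5 s. Check that twice the enzyme gives the same rate, then measure isoleucine in this same mutant before attributing any slowness to valine.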